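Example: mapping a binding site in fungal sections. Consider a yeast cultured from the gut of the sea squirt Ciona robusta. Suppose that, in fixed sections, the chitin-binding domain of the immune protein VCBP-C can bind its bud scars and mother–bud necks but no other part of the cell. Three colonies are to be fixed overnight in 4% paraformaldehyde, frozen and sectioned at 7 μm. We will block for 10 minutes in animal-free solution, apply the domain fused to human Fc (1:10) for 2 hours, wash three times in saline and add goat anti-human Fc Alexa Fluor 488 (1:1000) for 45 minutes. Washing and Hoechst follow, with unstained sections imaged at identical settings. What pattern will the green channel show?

Indirect immunofluorescence was developed largely on animal tissue, and it assumes that the target is accessible and that the detection reagents ignore everything else. Yeast walls could hinder access, but bud scars expose chitin at the surface, and binding there in fixed sections is given. Many cells will remain whole within a 7 μm section, which mainly affects the angle from which their scars are seen.

The other concern is that the Fc tag or goat antibody might stick to the wall, which unstained sections would not reveal. To change the pattern, this binding would have to rival the concentrated signal at the scars. Yeasts generally lack the strong Fc-binding proteins of staphylococci, and although goat serum can contain antifungal antibodies, an affinity-purified secondary at 1:1000 should carry very little. Faint haze is more plausible than bright walls, even with a short block. An Fc-only section would confirm this. Fixation-induced autofluorescence should also be diffuse, and the unstained sections measure it.

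The green channel should show small bright rings at bud scars, appearing as arcs or spots when seen obliquely, and bands at mother–bud necks. The remaining wall and cytoplasm should stay near background, and young cells that have never budded should show little or no signal.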